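Whatever you hold fixed in an analysis, its error is passed to what you estimate.

Some molecular energy models add interactions to fixed single-atom energies. Setting those from the training average makes free atoms as stable as the molecule. Test errors look fine, yet unsampled barriers can become energy drops, probably because the fitted interactions lack a deep binding well.

Air quality models divide airborne carbon among listed sources. Leaving out gas combustion can inflate garbage burning with little change in fit, probably because garbage absorbs shared marker compounds. In neither case does good agreement expose the assumption.

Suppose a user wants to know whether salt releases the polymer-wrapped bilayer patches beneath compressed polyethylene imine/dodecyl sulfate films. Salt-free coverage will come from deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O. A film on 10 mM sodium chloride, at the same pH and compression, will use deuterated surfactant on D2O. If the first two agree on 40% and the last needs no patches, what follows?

The fixed quantity is the baseline, assumed to be 40% in a composition never measured without salt. The estimated salt effect absorbs any shortfall, so an inert additive could appear to release everything.

No release would be established. Deuterated surfactant on D2O can show no resolvable patches without added salt, even when the other contrasts agree. The reason is unproven, and unlike an atom's energy, the right baseline cannot be calculated beforehand.

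We advise measuring matching compositions with and without salt, including ordinary surfactant on D2O. Simulate each from zero coverage upwards. Within each salt condition, share the monolayer parameters, but fit the underlying surfactant and its attached polymer per contrast, allowing zero. Claim release only where coverage falls within one isotopic composition.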